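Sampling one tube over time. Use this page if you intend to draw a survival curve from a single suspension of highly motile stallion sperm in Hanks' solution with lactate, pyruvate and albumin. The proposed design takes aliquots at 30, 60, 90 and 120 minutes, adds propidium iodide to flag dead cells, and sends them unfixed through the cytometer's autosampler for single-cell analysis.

1. Compare viability with motility beforehand, because swimmers are alive. Such stallion samples read around 20–30 points below motility with propidium iodide, probably because living cells clump and go uncounted.
2. If viability is clearly lower, stain each aliquot with LIVE/DEAD fixable red for 30 minutes to record membrane damage.
3. Fix in 2% paraformaldehyde to preserve that record, then wash.
4. Apply 1% Triton X for 10 minutes, wash and resuspend in Accumax to separate cells.
5. Recheck, expecting a few points' deficit at most, and prepare every time point identically.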